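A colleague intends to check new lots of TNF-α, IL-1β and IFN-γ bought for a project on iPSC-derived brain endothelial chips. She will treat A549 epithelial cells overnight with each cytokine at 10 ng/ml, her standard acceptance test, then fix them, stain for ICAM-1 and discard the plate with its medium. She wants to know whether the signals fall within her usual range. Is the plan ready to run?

Most people would simply repeat the standard test, and here they would be right. Dose becomes a concern when these cytokines are combined on serum-free, iPSC-derived brain endothelium in static chips, where tens of pg/ml injure the one line for which the response is known. Her test exposes only A549 cells, and nothing from that plate reaches a chip. Dropping to picogram doses would also make her usual acceptance range meaningless. She should go ahead at 10 ng/ml, with her normal untreated wells.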